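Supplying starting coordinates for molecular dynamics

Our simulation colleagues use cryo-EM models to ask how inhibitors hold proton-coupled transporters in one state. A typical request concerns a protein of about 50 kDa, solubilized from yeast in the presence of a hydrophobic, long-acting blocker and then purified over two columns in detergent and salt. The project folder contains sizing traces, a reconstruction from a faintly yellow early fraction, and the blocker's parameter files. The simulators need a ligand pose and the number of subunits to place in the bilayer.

Both answers require bench checks, because a simulation will run just as readily with an invented pose or the wrong assembly.

1. Load the blocker once purification is complete. Start at 100 µM, in molar excess, on ice for two hours. This is the decisive step: persistence in energized membranes may not carry over to detergent, so extraction dosing can leave nothing in the final site. A gradient that accelerates binding need not be required for it.
2. Match later handling to affinity. Tight, hydrophobic compounds can withstand one drug-free gel filtration and concentration. Weak ones wash out, so add those last, at 1–10 mM for an hour on ice.
3. Extract with and without blocker and compare the profiles. This shows whether early addition changes the particle, which is a separate question from whether it fills the pocket.
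4. Run the early fraction on a gel and search its mass spectra against the whole host proteome. Color and extra bands suggest a passenger such as cytochrome c oxidase. Elution position cannot supply the subunit count or prove binding.
5. Consider preserving a homogeneous host complex, since a transporter this small aligns poorly alone. If early blocker promotes it, use both doses.
6. Reconstruct samples with and without the final incubation, and compare cavity density and helix positions. Model the early-only sample as empty and resting at first, so that expectation does not place the ligand.
7. Assess the partner by colocalization and co-immunoprecipitation, and compare the transporter with partner-free structures. An accidental companion should be left out of the simulation, and any distortion should be reported.

Release only poses supported by density. The structural basis for this procedure is one truncated protein in a host complex, and other groups report mixed outcomes. Verify it through step 6, and drop late loading only if occupancy is confirmed without it.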